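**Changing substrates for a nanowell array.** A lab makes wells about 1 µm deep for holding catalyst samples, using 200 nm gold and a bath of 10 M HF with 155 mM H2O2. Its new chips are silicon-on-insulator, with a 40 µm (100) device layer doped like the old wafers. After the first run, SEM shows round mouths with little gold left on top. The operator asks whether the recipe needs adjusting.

**Diagnosis.** The particles have most likely sunk normally. Sideways slitting becomes a concern when oxide lies only some 12–18 nm below large gold particles, and the remedy then is roughly tenfold less peroxide in concentrated HF. Here the wells end about 39 µm above the oxide, so the gold encounters only bulk silicon.

**Action.** Keep the recipe. Its HF fraction, 10/(10 + 0.155), is about 0.985, comfortably above the customary 0.7 for straight pores. Confirm the depth in cross section, and maintain all safeguards against potentially lethal HF contact.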